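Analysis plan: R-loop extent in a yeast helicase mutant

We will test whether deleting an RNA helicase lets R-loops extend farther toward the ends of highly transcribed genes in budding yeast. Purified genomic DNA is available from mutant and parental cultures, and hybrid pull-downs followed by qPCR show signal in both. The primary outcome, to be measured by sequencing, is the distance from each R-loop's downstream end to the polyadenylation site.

DNA will receive mung bean nuclease (5 U per 100 µl, 37 °C, overnight) before cleanup, sonication, S9.6 capture and strand-specific sequencing. This enzyme removes the displaced strand and cleaves junctions while leaving hybrids recoverable, so distances will be measured from read-start pileups. Restriction digestion would mostly give distances to restriction sites. S1 is excluded because it can misplace ends and yields less faithful maps. Because the dose comes from Arabidopsis, we will titrate around it, selecting the amount that sharpens edges while retaining known peaks, and apply that to both strains.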